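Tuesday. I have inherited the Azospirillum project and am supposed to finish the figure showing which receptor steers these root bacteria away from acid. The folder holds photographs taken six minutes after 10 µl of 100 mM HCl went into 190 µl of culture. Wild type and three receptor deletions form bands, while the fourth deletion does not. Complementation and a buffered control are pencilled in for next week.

That works out to 5 mM throughout once mixed, possibly a large pH drop. My fourth mutant might escape gradients perfectly well and merely behave differently in acidified culture. Both pencilled controls could pass either way.

I'll titrate the medium, then supply 25 mM HCl through a microneedle at about 0.4 picoliters per minute, keeping background pH steady. I'll film insertion and the next 30 seconds, counting nearby swimmers relative to baseline. I also need combined deletions, because the three apparently dispensable receptors may substitute for one another. Lost early escape will decide the assignment.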